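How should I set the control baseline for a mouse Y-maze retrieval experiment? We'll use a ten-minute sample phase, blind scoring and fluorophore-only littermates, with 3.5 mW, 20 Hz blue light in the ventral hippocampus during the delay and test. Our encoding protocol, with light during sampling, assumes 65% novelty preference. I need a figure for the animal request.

Your controls get an exposure of their own, and when that works in the same direction as a treatment, it eats into the detectable difference. Antiviral coatings can look useless beside bare steel for this reason: during long wet contact, the metal itself depletes recoverable virus. Light alone could be your steel, hiding a real memory deficit.

Opsin-free mice can perform well after sample-phase light yet sink to chance with delay-plus-test light, probably from distraction. Put down 50–55% provisionally, and request a pilot of tethered, opsin-free mice, unlit and under both schedules. Take your baseline from the delay-plus-test group. If it isn't clearly above 50%, redesign before ordering the main cohort, perhaps around rewarded T-maze alternation.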